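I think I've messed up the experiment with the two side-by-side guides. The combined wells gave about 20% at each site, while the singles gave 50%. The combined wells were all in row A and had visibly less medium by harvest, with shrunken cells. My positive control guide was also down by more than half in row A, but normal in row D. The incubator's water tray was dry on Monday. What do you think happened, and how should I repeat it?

Row A most likely dried out. The low medium, shrunken cells and empty water tray all fit, and your positive control fell by about as much as the combined wells did. Because all the combined wells were in that row, this run can't tell you whether the guides also interfere with each other.

Refill the tray and let the humidity recover overnight. Plate fresh cells in the inner wells only, fill the outer wells with sterile PBS, and keep the plate away from the door and fan. Run each single, the combination, the positive control and a no-guide control in triplicate, scattered across rows. Keep each guide's dose the same throughout, topping up the singles with a non-overlapping guide that also recruits the enzyme, so that total oligo, lipid and demand for enzyme match. Check medium levels before harvesting.

If the combination returns to about 50% at each site, it was just evaporation. I'd expect that if these are short SNAP-ADAR guides, which seem to bind too briefly to block each other even when they overlap. If the topped-up singles and the combination are all low, titrate the total dose. If only the combination stays near 20%, with healthy cells and a normal positive control, the guides are probably interfering. In that case, try delivering them a day apart, or move to one guide covering both sites. Save some cDNA for amplicon sequencing if you need to know how many transcripts carry both edits.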